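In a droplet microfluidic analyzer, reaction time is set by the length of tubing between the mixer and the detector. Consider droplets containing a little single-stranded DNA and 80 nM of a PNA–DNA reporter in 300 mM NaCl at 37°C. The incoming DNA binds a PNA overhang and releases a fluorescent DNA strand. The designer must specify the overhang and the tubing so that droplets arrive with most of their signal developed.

Most designers would try six overhang bases and a half-minute delay, as all-DNA kinetics suggest. Those droplets would arrive nearly dark. Displacement from PNA is much slower, and its rate keeps rising through ten overhang bases, where it only approaches 10⁵ M⁻¹s⁻¹.

Specify ten bases, then calculate the delay for 90% signal as 2.3/(kR), with R the reporter concentration. This gives 5 minutes optimistically and 16 minutes at a cautious 3 × 10⁴ M⁻¹s⁻¹. Multiply the longer time by total flow rate to obtain tubing volume. Sequence and labels can shift rates, so check a cuvette time course first.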